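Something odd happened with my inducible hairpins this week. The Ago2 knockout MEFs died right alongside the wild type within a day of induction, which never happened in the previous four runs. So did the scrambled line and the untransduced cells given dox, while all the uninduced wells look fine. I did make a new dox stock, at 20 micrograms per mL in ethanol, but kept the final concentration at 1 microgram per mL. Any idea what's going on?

It's almost certainly the ethanol. Getting 1 microgram per mL from a 20 microgram per mL stock is a 1:20 dilution, so your induced wells received 5% ethanol, which is enough to kill MEFs within a day. That explains why the untransduced and scrambled cells died too, why Ago2 made no difference, and why the uninduced wells are fine.

Check the volume you added, just in case the stock was really 20 milligrams per mL. If it was 50 microliters per mL of medium, you have your answer. If you added only a microliter or so, the solvent isn't to blame, and I'd look for a weighing or dilution error that delivered far too much dox.

Either way, make a fresh stock. Dissolve doxycycline hyclate at 1 milligram per mL in sterile water, filter it, and freeze small aliquots at minus 20, protected from light. Use it at 1:1,000. Weighing at least 10 milligrams keeps the error small. If your previous stock was in ethanol and you'd rather keep things identical, go back to that recipe, keeping the final solvent around 0.1% or less and adding the same amount to uninduced wells.

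You can confirm this overnight on untransduced cells with four conditions: no addition, 5% ethanol alone, the suspect stock as you used it, and the fresh stock at 1 microgram per mL. I'd expect the ethanol and suspect stock to kill, and the other two to look healthy. If only the suspect stock kills, it was misprepared or contaminated. If the fresh one kills as well, borrow a working aliquot and replace the powder.

There's no need to wait for that test before setting up the real experiment again. Start from cells that never saw this stock, since the survivors have been badly stressed, and record this run as a technical failure. It says nothing about the hairpins or Ago2, and gives you no reason to doubt your previous four runs.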